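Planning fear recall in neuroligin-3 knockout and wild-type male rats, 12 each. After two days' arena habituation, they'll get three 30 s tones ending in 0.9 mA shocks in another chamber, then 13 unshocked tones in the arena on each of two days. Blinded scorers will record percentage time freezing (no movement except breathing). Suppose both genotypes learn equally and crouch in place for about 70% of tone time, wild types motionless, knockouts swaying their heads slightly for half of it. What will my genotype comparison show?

The comparison will show knockouts freezing about half as much as wild types, roughly 35% of tone time against 70%. It will look like impaired fear recall even though both genotypes learned equally.

The gap comes from the scoring rule. Head swaying is movement other than breathing, so half of the knockouts' crouching is excluded while all of the wild types' crouching counts. This would matter little if swaying were rare or shared by both genotypes, but here it accounts for the entire 35-point difference. Blinding won't help, because scorers applying the definition correctly will all exclude the same bouts. The lower starting score could also distort comparisons of extinction across the two days.

I'll score the videos both for classic freezing and for crouched immobility with paws stationary and head movement allowed. The second measure should give about 70% in both groups. Scoring pre-tone periods too will check that the crouching is evoked by the cue. Together, these would support a difference in how knockouts express fear, with recall preserved.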